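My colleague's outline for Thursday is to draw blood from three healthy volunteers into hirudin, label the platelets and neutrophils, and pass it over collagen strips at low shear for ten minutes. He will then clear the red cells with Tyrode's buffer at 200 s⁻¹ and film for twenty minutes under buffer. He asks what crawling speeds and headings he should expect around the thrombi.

These movies would make healthy neutrophils look defective. Expect slow crawling with no upstream preference after that rinse, although the same cells would move faster and favor the upstream direction in flowing blood.

Delete the buffer step. Put the dyes straight into the blood and film while it runs at 100 s⁻¹. If clearing is essential, first confirm upstream crawling in paired channels at equal shear rate for a few healthy donors. At ten minutes, switch one to buffer and one to more blood. Adopt the rinse only if speed and direction both hold up at matched times.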